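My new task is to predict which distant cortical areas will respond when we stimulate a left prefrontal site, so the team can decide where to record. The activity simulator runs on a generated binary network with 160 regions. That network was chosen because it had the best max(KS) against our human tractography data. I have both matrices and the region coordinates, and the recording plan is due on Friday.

These predictions will travel along long edges, which that score barely vouches for. It reacts more when short edges move to similar-length positions, even though moving long ones reshuffles hubs more. So first I'll list the empirical connections over roughly 90 mm and work out what share appear in the generated network, both overall and at our stimulation site. I'll check hubs by correlating the two networks' regional degree ranks. If agreement is weak, I'll simulate on the measured matrix, since otherwise we could end up recording at the ends of invented pathways.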